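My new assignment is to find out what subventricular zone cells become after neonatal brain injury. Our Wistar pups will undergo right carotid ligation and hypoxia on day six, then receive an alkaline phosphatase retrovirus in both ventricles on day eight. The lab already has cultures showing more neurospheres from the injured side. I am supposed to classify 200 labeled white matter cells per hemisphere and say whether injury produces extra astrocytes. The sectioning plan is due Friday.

Each labeled cell I count will descend from a cell that was within reach of the virus and dividing around injection. Most such cells are progenitors, which the insult kills acutely. Stem cells survive and expand, explaining the neurospheres, but are probably too rare to fill the gap. I should therefore expect fewer labeled cells on the right, and equal sampling could leave me short.

First, I will harvest a pilot 48 hours after injection, while most labeled cells remain in the subventricular zone. I will calculate R as the injured count divided by the contralateral count and plan on roughly 1/R times as much injured tissue. If R is one third, that means triple the sections, or more pups if sections run out.

Second, I will measure R again at the endpoint. A low early value suggests fewer founders or very early death, while a further fall suggests poorer survival or expansion. Counting dividing cells in littermates at injection and staining for apoptosis afterward will help separate these.

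Third, I will include hypoxia-only shams to check my contralateral baseline.

Fourth, I will allow about three weeks for maturation, then stain for GFAP to identify astrocytes and GST-pi to identify oligodendrocytes. Weakly stained and double-negative cells stay separate because they may be immature.

Fifth, I will report counts as well as fractions. This decides the astrocyte question. The ratio of absolute counts is R × (injured fraction / contralateral fraction), with R taken from endpoint white matter and adjusted for the amount sampled. A doubled share means more labeled astrocytes only if R exceeds 0.5.

Finally, before claiming a fate switch, I must consider whether selective death changed which founders were labeled or which progeny survived.

The evidence for this deficit is limited to small groups, one model and one injection time, so my own pilot will set the numbers.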